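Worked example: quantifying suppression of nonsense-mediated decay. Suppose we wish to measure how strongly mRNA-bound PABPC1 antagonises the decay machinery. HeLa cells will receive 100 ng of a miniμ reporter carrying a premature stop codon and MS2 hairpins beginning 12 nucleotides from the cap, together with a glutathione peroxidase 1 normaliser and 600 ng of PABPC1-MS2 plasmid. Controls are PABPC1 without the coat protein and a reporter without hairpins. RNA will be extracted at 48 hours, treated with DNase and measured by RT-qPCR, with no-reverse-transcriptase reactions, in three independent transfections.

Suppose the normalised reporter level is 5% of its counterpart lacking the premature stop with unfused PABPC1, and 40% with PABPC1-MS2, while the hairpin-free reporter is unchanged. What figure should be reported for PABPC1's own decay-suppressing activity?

The arithmetic tempts me, since 5% to 40% is eightfold, but I want to follow one reporter molecule first. I am spliced, loaded with exon junction complexes and exported. To be condemned, I must be translated: a small ribosomal subunit has to load beside my cap, scan to my start codon, and become part of a ribosome that terminates prematurely.

However, I carry hairpins just 12 nucleotides from my cap, and the cell is making plenty of coat protein fusion. It binds tightly, and whenever one copy leaves, another replaces it. The small subunit needs roughly 30 to 40 clear nucleotides to load, so it finds its landing site occupied. This is how iron regulatory protein silences ferritin mRNA. Few ribosomes reach my premature stop, and I survive to extraction largely because I am seldom read. RT-qPCR counts me just the same.

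Would the controls reveal this? Unfused PABPC1 doesn't bind my hairpins, and the hairpin-free reporter offers the fusion no binding site. Both remove the obstruction along with the tethering, so both look clean either way.

Could the obstruction be large enough? If decay removes 95% of translated molecules, sheltering roughly 37% of the population would produce the whole rise. Cap-proximal repression can readily exceed that. PABPC1 might contribute, or partly restore initiation, but I can't separate those effects here.

I would therefore report no figure for PABPC1's own activity. The eightfold rise is a tethering-dependent increase, probably due in large part to blocked translation. I would move the hairpins to just downstream of the premature stop, clear of the terminating ribosome, and compare PABPC1-MS2 with equally expressed coat protein alone and an inert fusion of similar size. After normalising each to its matched stop-free reporter and confirming continued translation, I would report the rescue over the inert fusion.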